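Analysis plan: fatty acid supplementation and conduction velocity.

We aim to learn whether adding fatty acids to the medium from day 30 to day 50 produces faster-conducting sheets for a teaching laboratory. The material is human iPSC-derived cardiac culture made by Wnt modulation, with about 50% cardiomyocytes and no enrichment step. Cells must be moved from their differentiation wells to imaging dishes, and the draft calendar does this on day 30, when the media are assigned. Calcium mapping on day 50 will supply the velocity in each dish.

The move to imaging dishes will be brought forward to day 15, while supplementation and mapping keep their dates. Unpurified cardiomyocytes lifted after roughly day 20 can lose much of their ability to reconnect into an even sheet. A day 30 transfer would limit the time for non-myocytes to overgrow the dishes, but we could end up measuring detours between clusters instead of a response to feeding. A long recovery cannot be relied on to repair this.

1. We will confirm coordinated beating and replate both arms on day 15. Any day from 12 to 18 is acceptable if it is the same for all dishes.
2. Cells will receive about 5 minutes of TrypLE at 37°C and be seeded on Matrigel in RPMI/B27 with 10 µM Y-27632. Sister wells for each medium will stay undissociated.
3. The sheets will remain in those dishes until day 50, well beyond the minimum recovery of 10 days.
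4. We will pace at 60 and 100 bpm and require one unbroken wave per stimulus, since some faults appear only at the faster rate.
5. At 100 bpm, we will take calcium traces from two equal regions at least 10 mm apart along the wave's path, align their first peaks and correlate them. A value of 0.8 or more provisionally indicates uniformity. Noise also lowers this score, so the sister wells will calibrate the cutoff.
6. We will inspect pixel amplitude maps for connected branches rather than islands, and compare velocity and maximum capture rate with the sister wells.
7. We will then estimate the velocity difference between media and report failed sheets in each arm.

The timing limit is approximate and comes from one laboratory. We will first check it in our line by replating on days 14, 18 and 24 and mapping at one common age.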